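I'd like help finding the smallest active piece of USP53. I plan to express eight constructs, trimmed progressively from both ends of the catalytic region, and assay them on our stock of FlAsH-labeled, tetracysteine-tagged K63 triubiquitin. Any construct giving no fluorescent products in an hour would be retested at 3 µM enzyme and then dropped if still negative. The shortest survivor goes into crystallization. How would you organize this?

Start by testing the stock, since every rejection will depend on it. With the USP54 catalytic domain, FlAsH labeling of this chain reduces cleavage, and the tag by itself does not account for the loss. Should USP53 respond similarly, you could discard a useful construct, or rescue it with extra enzyme and wrongly call it weak.

1. Take your longest construct and three versions of the trimer: the FlAsH stock, the tagged chain without dye, and native chain.

2. Run all three together in the same buffer. I would begin with 3 µM chains and 300 nM enzyme, as for USP54, and sample at 0, 5, 15, 30 and 60 minutes.

3. Stain with Coomassie and compare trimer loss. This is the step that matters most. If the rates are alike, screen with your stock.

4. If the stock is slower, change the label. Further cleanup would not rescue it if the interference comes from FlAsH bound to the chain, whereas TAMRA chains are known to be cut by USP53.

5. For those, prepare acceptor ubiquitin ending at residue 75, followed by a cysteine and an alanine. Enzymatically couple 180 µM K63 diubiquitin to a tenfold excess of acceptor, and purify the trimer. Its proximal ubiquitin now has a single C-terminal cysteine.

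6. Add 1.1 equivalents of TAMRA–maleimide in PBS with 1 mM TCEP and leave for an hour at room temperature. Quench with 5 mM DTT, dialyze, and run size exclusion to remove excess dye.

7. Repeat the three-way time course with the TAMRA chain, its undyed precursor and native chain. Being cleavable does not guarantee that it beats your stock.

8. Assay all eight constructs at one concentration on the substrate that passes.

Reserve the 3 µM retest for constructs that are negative at that stage, and send the shortest clearly active one to crystallization.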